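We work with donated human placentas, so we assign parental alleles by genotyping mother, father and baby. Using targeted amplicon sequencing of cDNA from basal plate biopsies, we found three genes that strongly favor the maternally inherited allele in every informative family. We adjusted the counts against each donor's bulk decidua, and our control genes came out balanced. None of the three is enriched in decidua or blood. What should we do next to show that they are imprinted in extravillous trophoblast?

Measure the alleles in extravillous trophoblast cells that you have confirmed are fetal. Dissociate fresh biopsies, use a single-cell method that covers your informative SNPs, and assign each cell to mother or baby using variants outside the candidate genes. Exclude doublets and account for ambient RNA. Then pool the fetal trophoblast counts within each family and test for a replicated maternal excess.

Your biopsies cannot answer this because they include the maternal cells pressed against invading trophoblast. These cells have specialized expression but form only a sliver of bulk decidua. An adjustment based on that reference can balance your controls and still leave their genes heavily skewed. When the mother is homozygous and her cells supply a fraction f of the transcripts, a biallelic gene has a maternal share of (1 + f)/2, family after family.

Alongside this, use RNA in situ hybridization with trophoblast markers to locate each transcript. Signal in adjacent maternal cells undermines the biopsy ratio even if trophoblast also stains. Pending the fetal counts, describe all three as maternally biased in tissue, with imprinting neither established nor excluded.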